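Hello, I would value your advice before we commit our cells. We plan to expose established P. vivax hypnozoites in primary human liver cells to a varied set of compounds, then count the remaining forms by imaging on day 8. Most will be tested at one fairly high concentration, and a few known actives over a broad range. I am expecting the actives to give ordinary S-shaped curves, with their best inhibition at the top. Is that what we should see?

Expect some bell-shaped curves. Counts fall as the dose rises, then often climb again at doses that reduce host nuclei. An active compound can therefore look weak at your single high concentration. Here is how I would plan for that.

Count hepatocyte nuclei in all wells, relative to vehicle. Any compound that costs about 20% or more of them remains undecided, whether its parasite count is high or low.

Give those compounds twelve doses, in duplicate, descending threefold from 50 µM. You may rescue only a few, but you avoid rejecting them on an unreadable well.

Locate the concentration that causes 20% nuclei loss. Before fitting a sigmoid, omit points that show both toxicity and rebound, while still displaying them on the graph.

Look for repeatable inhibition, even if incomplete, where no nuclei are lost. Toxic doses can also push parasite counts down and mimic a hit, even at 15–20% loss.

For single-dose wells with intact nuclei, take the parasite count as usual and send the hits for confirmation.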